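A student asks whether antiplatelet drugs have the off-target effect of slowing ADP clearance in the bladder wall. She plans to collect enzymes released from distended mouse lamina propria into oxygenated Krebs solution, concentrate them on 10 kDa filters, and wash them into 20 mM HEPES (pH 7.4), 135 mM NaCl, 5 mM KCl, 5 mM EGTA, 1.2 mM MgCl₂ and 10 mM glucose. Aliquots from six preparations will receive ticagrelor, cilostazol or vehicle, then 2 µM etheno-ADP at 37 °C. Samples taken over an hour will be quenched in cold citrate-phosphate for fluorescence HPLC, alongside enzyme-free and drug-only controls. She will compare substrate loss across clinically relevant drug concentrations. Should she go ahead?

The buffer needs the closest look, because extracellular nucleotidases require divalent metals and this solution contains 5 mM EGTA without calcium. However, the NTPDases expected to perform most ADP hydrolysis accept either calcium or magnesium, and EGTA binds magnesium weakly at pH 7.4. Most of the magnesium will therefore stay free. But does she know that magnesium is enough for the enzymes that clear ADP in this preparation? She is collecting an undefined mixture released from tissue, and the properties of one familiar family need not describe it. Any component that needs calcium would work in Krebs solution and then fall silent in 5 mM EGTA.

If that component does most of the ADP hydrolysis, the vehicle tubes will lose almost no substrate, leaving ticagrelor and cilostazol nothing to slow. If some activity survives, she could still have disabled the very enzyme a drug acts on. Enzyme-free and drug-only controls would identify neither problem, and nothing in her question requires calcium removal. Calcium dependence is not consistent between laboratories, so this is a risk to check in her own material.

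She should not go ahead in this buffer. She should omit EGTA from the wash and assay and use 1.8 mM CaCl₂ with the 1.2 mM MgCl₂. Before committing six preparations, she should split one between the two buffers and confirm that etheno-ADP is measurably converted to AMP with calcium present.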